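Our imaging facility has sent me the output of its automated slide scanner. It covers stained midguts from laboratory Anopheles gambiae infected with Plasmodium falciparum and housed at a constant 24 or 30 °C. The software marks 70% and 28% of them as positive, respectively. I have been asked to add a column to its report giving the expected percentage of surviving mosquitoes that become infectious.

These numbers arise from photographing oocysts, including any that would never have delivered sporozoites. Heat keeps destroying infections beyond that stage, especially past 28 °C. My column must therefore multiply scanner prevalence by a separate, temperature-specific probability of ever reaching the glands, regardless of speed. I'll use about 1 at 24 °C and roughly 0.15 at 30 °C, giving around 70% and 4%, with intervals reflecting both inputs. The second multiplier is poorly replicated, so I'll request gland dissections through the plateau to test it.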